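Dear student,

When cells fail to do something after a severe treatment, the treatment may simply have left them unable to do it.

Parasitologists give liver flukes hydroxyurea to halt stem-cell division, then look for genes that return after washout. Following prolonged high doses, division stays low for days, perhaps because the cells are dead. A true stem-cell gene is then rejected for failing to come back.

Neurobiologists use a fragment that displaces a scaffold protein to ask whether axons need that protein to regrow. Over days the fragment reduces survival, possibly by accumulating, and dying neurons swell the tally of failures. Both readings require capable cells that may no longer be there.

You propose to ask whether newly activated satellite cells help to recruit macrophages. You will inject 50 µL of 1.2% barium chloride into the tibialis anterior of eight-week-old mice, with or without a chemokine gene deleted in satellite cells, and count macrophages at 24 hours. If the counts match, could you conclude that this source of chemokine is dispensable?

Your comparison needs working satellite cells in the control mice, just as the fluke test needs stem cells able to restart. If barium removes most of them, both groups largely lack the source, and a real contribution could vanish. You could not draw that conclusion.

At 50 µL, satellite cell loss is massive by 18 hours, and survivors divide later than with 10 µL. The volumes give similar proliferation by day four, but that is too late for your question.

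Inject 10 µL in both genotypes, and count Pax7-positive cells against uninjured muscle at your endpoint. Score macrophages within injured regions, since small volumes can leave gaps. Even this dose removes about half the satellite cells, so limit any negative conclusion to the population that remains.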